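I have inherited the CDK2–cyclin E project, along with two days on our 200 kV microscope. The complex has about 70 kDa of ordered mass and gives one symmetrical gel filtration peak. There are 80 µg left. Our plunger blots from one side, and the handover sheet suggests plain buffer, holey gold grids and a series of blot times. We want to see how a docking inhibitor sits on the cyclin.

Blot times worry me less than viewing directions. Small CDK–cyclins can freeze almost all facing one way, probably stuck to the air–water interface, and one-sided blotting still leaves two such surfaces. Gel filtration cannot warn me. Tilting a single view by 30° would fill only half of Fourier space, and detergent could take several times more protein.

So I will order a cryo-EM additive peptide, the lysine-rich 21-residue one resembling the amino terminus of cyclin B1. On ice, I will mix complex at 0.4 mg/mL with inhibitor and 200 µM peptide, then freeze it alongside a peptide-free aliquot.

The first morning goes to at least 500 movies per condition, with live 2D classification and 3D refinement. I will compare angular distributions and directional resolution, and give the remaining time only to a grid with broad coverage and unstreaked density.

The evidence for this additive is thin, so that control matters, and I cannot promise the resolution attainable at 300 kV. I must also check that density in the docking groove is really inhibitor, since the peptide might bind there.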